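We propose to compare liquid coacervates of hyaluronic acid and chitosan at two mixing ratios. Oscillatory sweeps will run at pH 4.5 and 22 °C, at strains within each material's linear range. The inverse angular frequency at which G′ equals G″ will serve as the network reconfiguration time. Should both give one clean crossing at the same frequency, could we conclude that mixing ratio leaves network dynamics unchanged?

Reviewers will ask whether shearing damages the network, but working in the linear range answers that. My concern is that the number of relaxation processes has been decided in advance, since a crossing gives the relaxation time exactly only when there is one.

When a count is imposed, the remaining parameters shift to cover for whatever was left out. Research on visual memory meets this problem: fitting a preset number of points toward which remembered dots drift can merge distinct regions and put them in the wrong places.

Here, quick conformational motion and slow network rearrangement would be merged into one time. In a two-mode liquid, that time falls nearer the quick process once its viscosity passes about a quarter of the slow one's. With equal viscosities and a fast time of 10 ms, slow times of 200 and 400 ms both give a single crossing corresponding to about 11 ms. Matching crossovers could therefore conceal a twofold effect.

Condensates often need two modes, though whether yours do remains to be tested. Please fit G′ and G″ simultaneously to two Maxwell components with shared, nonnegative parameters, and compare against a single component. If the second is supported, report both times and the viscosity ratio. Base your conclusion on the slower time, with intervals bootstrapped over replicates.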